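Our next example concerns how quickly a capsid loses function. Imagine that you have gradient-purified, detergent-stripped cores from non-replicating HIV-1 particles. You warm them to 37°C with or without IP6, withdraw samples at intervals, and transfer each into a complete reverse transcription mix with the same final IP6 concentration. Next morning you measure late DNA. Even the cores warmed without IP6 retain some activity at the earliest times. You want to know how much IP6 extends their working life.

Fit the two decay curves in the ordinary way and compare their half-lives. Subtract the background from a reaction without dNTPs, then divide each value by its time-zero value. If a single exponential describes the decline, its rate constant k gives a half-life of ln(2)/k. Divide the half-life with IP6 by the half-life without it, and you have your answer.

Some of you may wonder whether that early activity is suspicious. Think about when it would be. If we had used whole particles and only a little melittin, below about 2.5 µg/mL for 50 nM capsid protein, we could get late DNA with little apparent need for IP6. Support for this is still slender, but the idea is that a perforated envelope goes on bracing the core. We would then vary melittin, with and without IP6, and work where the fold difference levels off and supplemented yield remains good.

But look at our starting material. These cores were stripped and purified before the clock started, leaving no envelope to brace them. Keep those early points in your fit.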